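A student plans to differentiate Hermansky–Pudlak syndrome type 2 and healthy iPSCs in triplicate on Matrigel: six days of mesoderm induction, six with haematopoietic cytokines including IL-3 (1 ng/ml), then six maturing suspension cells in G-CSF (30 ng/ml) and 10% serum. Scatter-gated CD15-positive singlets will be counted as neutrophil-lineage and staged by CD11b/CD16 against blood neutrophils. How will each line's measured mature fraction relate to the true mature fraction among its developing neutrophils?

The main concern is whether other myeloid cells enter the denominator. Macrophages can arise in these cultures and carry CD11b and CD16, so they could mimic mature neutrophils. However, they tend to adhere, are larger and usually have much less CD15, so suspension harvesting, scatter and CD15 gating each remove many. Eosinophils could pass as immature neutrophils, but brief, low IL-3 without added IL-5 gives them little support. G-CSF, at roughly 1.5 nM, exceeds its subnanomolar receptor dissociation constant and should favour neutrophils throughout, given normal feeding.

As a rough calculation, with a true mature fraction of 40%, a plausible 5% contamination would give readings of 38–43%. Raising the reading to 55% would require a quarter of the gate to be mature-looking contaminants, which is unlikely even if the patient line makes more macrophages.

Turnover also matters, because mature neutrophils survive roughly a day or two within a six-day maturation period. Death or engulfment would reduce their number, but would change the true living population as well as the measured one.

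Each line's measured mature fraction should therefore approximate its true fraction at harvest, probably within several percentage points. A viability dye and a sorted cytospin would confirm this. A lower patient fraction would be real, although it could reflect either slower maturation or faster loss.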